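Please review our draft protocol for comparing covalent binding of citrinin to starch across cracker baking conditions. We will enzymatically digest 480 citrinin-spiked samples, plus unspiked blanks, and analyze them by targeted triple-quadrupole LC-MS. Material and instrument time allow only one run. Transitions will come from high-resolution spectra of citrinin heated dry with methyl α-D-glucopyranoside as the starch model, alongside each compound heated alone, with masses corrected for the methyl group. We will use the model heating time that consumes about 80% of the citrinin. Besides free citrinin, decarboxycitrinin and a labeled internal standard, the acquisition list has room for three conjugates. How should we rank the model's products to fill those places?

The obvious ranking is by intensity among products that appear only when both compounds are heated together. Your single-compound controls exclude ordinary decomposition products, and the methyl group usefully blocks the anomeric position, as the linkages in starch do. Heating to 80% consumption could favor late products over those formed in mild baking, which argues for choosing chemically distinct conjugates.

However, the instrument will see what digestion releases from starch. Subtracting the methyl group predicts a conjugate carrying one glucose, which assumes that the enzymes cut on both sides of the modified residue. Amylases and amyloglucosidase need to fit several residues into their active sites, and bulky substituents hinder nearby cleavage. Bound citrinin could therefore emerge mainly on two, three or more glucose units, each adding 162 Da. The model also has a free 4-hydroxyl that is mostly occupied in starch, so some abundant model products may have little counterpart in crackers.

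A targeted method set for single-glucose conjugates would miss those larger species. Free citrinin and the internal standard could look perfectly good while all three conjugate channels stayed empty, and citrinin loss would not distinguish binding from unmonitored degradation. With only one run, you could not recover the missing signals. I cannot predict the dominant chain length, and neither can spectra of the undigested model.

Ranking from that model alone thus carries a serious risk of spending all 480 samples on the wrong masses. Before fixing the list, heat a little citrinin with plain starch under representative baking conditions, digest it by your protocol, and include it with an unspiked starch control in the high-resolution session. Search for the model's conjugates extended by successive glucose units, and give the three places to the strongest distinct, citrinin-dependent species actually found in that digest.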